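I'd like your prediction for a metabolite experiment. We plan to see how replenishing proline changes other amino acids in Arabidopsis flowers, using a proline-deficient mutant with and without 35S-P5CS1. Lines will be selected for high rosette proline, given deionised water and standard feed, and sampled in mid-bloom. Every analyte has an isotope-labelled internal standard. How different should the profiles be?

Ion suppression would be most people's concern, but your labelled standards correct for it. I'm more interested in the assumption that a young plant's output carries on into maturity. Wherever production stops before sampling, the downstream differences can drain away too.

Your profiles could be nearly identical. Around flowering, 35S-driven P5CS can lose expression, seemingly by silencing, and proline returns to about the mutant level. You might then decide that replenishing it leaves other amino acids untouched.

Don't throw those lines out. Watering with 100 mM NaCl (5.84 g per liter) twice a week, from first flowering until harvest, can lift floral proline to roughly that of unstressed wild type without evident extra pollen damage. This is an empirical finding with little replication and no established mechanism. Grow both genotypes and wild type with and without salt, and verify recovery in at least three inflorescence samples each. Since salt also shifts metabolism, read the salted transgenic profile against the salted mutant's.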